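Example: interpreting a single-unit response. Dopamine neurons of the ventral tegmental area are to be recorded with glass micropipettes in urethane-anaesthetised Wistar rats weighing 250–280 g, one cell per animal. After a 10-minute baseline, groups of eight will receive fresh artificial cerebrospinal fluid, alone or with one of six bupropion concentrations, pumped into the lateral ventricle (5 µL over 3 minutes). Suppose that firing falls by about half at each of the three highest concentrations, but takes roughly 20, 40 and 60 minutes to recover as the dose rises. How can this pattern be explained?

The inhibition has probably reached its ceiling, so additional bupropion prolongs the response without deepening it.

Bupropion blocks dopamine and noradrenaline uptake. The likely route to slower firing is that extracellular dopamine accumulates and activates inhibitory D2 autoreceptors. The effect can level off at partial inhibition because it depends on the neurons' own dopamine release, which falls as they slow. Higher doses then take longer to clear below the concentration that sustains this plateau. With roughly exponential clearance, each equal multiplication of dose adds a similar delay, which would fit recovery at 20, 40 and 60 minutes if the doses are spaced that way.

Could the infusion itself be responsible? Five microlitres over three minutes is small beside a rat's few hundred microlitres of cerebrospinal fluid, and the vehicle group measures any disturbance directly. Every group also receives the same volume at the same rate, so pressure or movement cannot explain recovery that lengthens with dose. The pattern indicates a reversible, saturating drug effect, although ventricular delivery does not identify its site.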